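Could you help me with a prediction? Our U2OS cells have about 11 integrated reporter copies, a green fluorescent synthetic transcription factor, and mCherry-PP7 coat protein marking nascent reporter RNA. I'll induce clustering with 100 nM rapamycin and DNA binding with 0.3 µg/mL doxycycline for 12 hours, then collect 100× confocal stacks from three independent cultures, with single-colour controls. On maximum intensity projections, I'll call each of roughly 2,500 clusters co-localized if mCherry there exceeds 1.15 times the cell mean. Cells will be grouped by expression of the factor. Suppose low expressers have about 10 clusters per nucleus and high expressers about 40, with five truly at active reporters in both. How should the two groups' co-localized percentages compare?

The percentage depends on both the clusters at active reporters and the total counted. Five of 10 gives 50%, whereas five of 40 gives 12.5%.

Projection could add chance matches by superimposing objects at different depths. Roughly, five transcription sites, each with an overlap radius of 0.5 µm, cover 4 µm² of a 200 µm² nucleus, or 2%. Applied to the unbound clusters, this raises the results to about 51% and 14%. Even a 20% false-positive rate would give 60% and 30%, so chance overlap is far too small to erase the difference.

The label also marks more than nascent RNA. Free PP7 coat protein is usually targeted to the nucleus and can collect in nucleoli. A mean that included dark cytoplasm could let ordinary nucleoplasm pass the 1.15 threshold, so the mean should come from the nuclear mask, with any bright nucleoli excluded. The single-colour controls cover green bleed-through. Doxycycline fluoresces negligibly at this dose, and although rapamycin also inhibits mTOR, both groups receive it equally and the number of active sites is given.

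Low expressers should therefore show about 50% co-localization and high expressers about 13–15%, a difference of roughly three- to fourfold. The lower percentage reflects extra clusters away from reporters, with no loss of reporter engagement. Reporting co-localized clusters per nucleus, about five or six in both groups, would make that clear.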